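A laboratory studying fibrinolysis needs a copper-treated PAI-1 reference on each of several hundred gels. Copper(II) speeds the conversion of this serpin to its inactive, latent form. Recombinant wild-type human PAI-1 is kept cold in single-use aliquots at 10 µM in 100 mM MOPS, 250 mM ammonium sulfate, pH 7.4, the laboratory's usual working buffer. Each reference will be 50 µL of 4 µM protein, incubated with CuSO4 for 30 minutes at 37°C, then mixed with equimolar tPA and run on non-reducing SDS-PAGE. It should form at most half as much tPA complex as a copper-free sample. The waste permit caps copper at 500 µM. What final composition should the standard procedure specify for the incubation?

The procedure will record copper added, but the protein responds to copper that is available to bind. A few hundred micromolar looks like an overwhelming excess over 4 µM PAI-1, and that inference holds only if the buffer leaves the metal alone.

MOPS binds copper weakly and is not the concern. Ammonium sulfate at 250 mM, however, supplies 500 mM ammonium, of which roughly 10 mM is free ammonia at this pH and temperature. Copper binds up to four ammonia molecules strongly. Approximate stability constants put free copper at only around ten nanomolar even with 500 µM added. There is therefore a real risk that the usual buffer blunts the effect, and the permit prevents compensating with more metal. High salt may also stabilize active PAI-1, which works in the same unwanted direction.

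The remedy is already available in the dilution. Each reaction takes 20 µL of stock, so making up the other 30 µL without ammonium sulfate lowers that salt to 100 mM. Because several ammonia ligands are involved, this 2.5-fold reduction raises free copper roughly twentyfold. Removing the ammonium entirely would add a buffer exchange for an unstable protein and invite copper hydroxide precipitation. The residual ammonia should help keep the metal dissolved, and 400 µM leaves a margin under the cap at little cost in activity.

The readout is otherwise adequate. Spontaneous latency takes one to two hours to halve activity at 37°C, so a matched control should retain a strong complex band after 30 minutes. The covalent complex survives SDS, and equimolar tPA lets a loss of active inhibitor show as a loss of complex.

Specify 4 µM PAI-1, 400 µM CuSO4, 100 mM MOPS and 100 mM ammonium sulfate, pH 7.4, made from 20 µL of stock plus 30 µL of ammonium-free MOPS and copper additions. Prepare the copper-free comparator in the same final buffer. I am confident this increases available copper substantially, and moderately confident that it meets the twofold criterion.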